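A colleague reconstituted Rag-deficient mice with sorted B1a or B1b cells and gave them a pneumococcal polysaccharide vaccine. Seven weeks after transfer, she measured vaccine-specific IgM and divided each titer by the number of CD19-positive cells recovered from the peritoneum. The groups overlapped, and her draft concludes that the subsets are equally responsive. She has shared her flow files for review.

The conclusion is premature, because B1a recipients can acquire a substantial B1b population that a CD19 total conceals. Reports of this vary between labs, so she should check her own animals. She should gate B1 cells independently of CD5, separate them by CD5, and calculate both counts per mouse as live lavage yield times fraction of live cells. She should then plot specific IgM against each count, examining each group separately. If her B1a recipients are mixed and titers track B1b numbers better than total B1 numbers, the overlap may hide a real subset difference.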